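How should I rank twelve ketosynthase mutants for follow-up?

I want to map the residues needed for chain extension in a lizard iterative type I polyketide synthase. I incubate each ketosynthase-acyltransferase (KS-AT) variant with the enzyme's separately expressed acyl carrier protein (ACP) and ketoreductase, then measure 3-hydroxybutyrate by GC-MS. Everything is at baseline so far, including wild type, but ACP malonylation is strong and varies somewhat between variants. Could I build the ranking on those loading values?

First rerun wild type with *E. coli* holo-ACP beside the lizard carrier, both at 100 µM holo protein. You need a working condensation assay before you can rank anything. An ACP cut from its synthase can be fully charged and still make nothing with a healthy KS, whereas a naturally independent carrier may work where new linkers and longer incubations do not. This is known from one bird synthase, so let that run decide whether it applies to yours.

Your malonylation values reflect AT activity or self-loading, and cannot tell you which residues drive extension.

Confirm by mass spectrometry that both carriers load and that the KS is primed. Require the product peak to disappear with a catalytic cysteine-to-alanine mutant. If only the bacterial carrier works, screen all twelve with it, at a time point where product is still accumulating linearly. Describe the ranking as activity with a surrogate partner, and confirm key mutants in the full-length protein.

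If both carriers fail, postpone ranking. Check ketoreductase activity on both acetoacetyl-ACPs and try the intact enzyme, because your KS fragment is also suspect.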